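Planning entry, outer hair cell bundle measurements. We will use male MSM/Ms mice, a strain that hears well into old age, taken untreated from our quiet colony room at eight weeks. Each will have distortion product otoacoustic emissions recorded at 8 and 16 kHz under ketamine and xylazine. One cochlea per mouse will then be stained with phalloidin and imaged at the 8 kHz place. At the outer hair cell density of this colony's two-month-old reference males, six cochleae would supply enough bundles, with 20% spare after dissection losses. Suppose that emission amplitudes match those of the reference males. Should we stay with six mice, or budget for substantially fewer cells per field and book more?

Your number depends on whether these mice will have as many outer hair cells per field as the reference males. Matching emissions support that, though they are not a cell count. Scattered losses can leave amplitudes almost unchanged, and responses at 8 kHz in mice are often fairly small. So it is worth asking whether anything here would cause a loss that the recordings could miss.

Age is an unlikely cause. Eight weeks is essentially the age of your reference animals, the cochlea is mature by then, and this strain keeps its hearing late into life. The early degeneration seen in some laboratory strains gives no reason to expect it in MSM/Ms, and that kind of loss generally begins at the base, far from your apical imaging site. The mice are also untreated and quietly housed, so there is no drug or noise injury that might have removed cells while sparing the emissions.

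The recording session should not change matters either. Ketamine and xylazine can shift emission amplitudes somewhat, but routine anaesthesia and ordinary test tones do not strip out hair cells. Cell spacing varies along the cochlea and between strains, but you are imaging a defined place and using your own colony's density, matched for sex and age. Any natural gaps in the rows should already be included in that figure.

That leaves preparation. Apical tissue can tear or fold, and tall bundles can be flattened during mounting, but your 20% margin remains after dissection losses have been deducted. Density would have to fall by about a sixth to use it up, and nothing in these animals' history points to a drop of that size.

Stay with six mice and plan on the reference density. I am confident that they will supply enough bundles, and there is no reason to book more.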